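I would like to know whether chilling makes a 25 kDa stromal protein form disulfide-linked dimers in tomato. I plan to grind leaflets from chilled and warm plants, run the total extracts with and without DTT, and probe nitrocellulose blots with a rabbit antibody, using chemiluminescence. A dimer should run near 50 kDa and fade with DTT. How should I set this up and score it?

Your predicted dimer falls where the Rubisco large subunit (RbcL) runs, so fading with reductant will not identify it. In Arabidopsis extracts probed for Rubisco activase on gelatin-blocked PVDF with fluorescent detection, omitting reductant strengthens a signal at RbcL, probably through nonspecific antibody binding. For tomato and your reagents, that is a risk to check.

Split one reductant-free extract. Give one aliquot 2.1 M 2-mercaptoethanol and the other an equal volume of water, and leave empty lanes between them. Overlay the antibody signal on a total-protein stain. If the band coincides with RbcL, provisionally score it as background.

Next, probe a duplicate with an unrelated rabbit primary and the same secondary. The same reductant-sensitive band points to background, while a blank settles nothing. The deciding control is unreduced extract from a knockout of your target, with equal RbcL loading. Full persistence means off-target signal, disappearance means dependence on your protein, and weakening may mean a mixture. Pursue the dimer only when the band is absent from the knockout and independently shown to contain your protein.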